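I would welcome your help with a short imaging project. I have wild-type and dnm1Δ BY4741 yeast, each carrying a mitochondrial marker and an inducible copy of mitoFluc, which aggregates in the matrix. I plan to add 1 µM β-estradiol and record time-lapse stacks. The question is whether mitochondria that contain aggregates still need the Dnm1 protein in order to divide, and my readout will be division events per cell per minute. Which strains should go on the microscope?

Use the two strains you have. Your readout is mitochondrial division itself, and the single deletion directly tests whether that requires Dnm1.

Extra strains become necessary when dnm1Δ is used to infer what fission contributes to keeping aggregates out of buds. In BY4741, that mutant holds mitoFluc aggregates mainly in mitochondrial nets and passes them to fewer buds, whereas tubular cells also lacking the fusion gene FZO1 pass them to more buds than wild type. Whatever explains that contrast, your conclusion does not depend on inheritance.

Induce both cultures together. Aggregates appear in about 90 minutes, so filming from 120 to 210 minutes will catch mitochondria that contain them. Keep the frame interval and illumination identical between strains. Count a division when a continuous mitochondrion separates and its ends move apart, following it through the full stack. Divide each cell's count by its observation time.

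Expect fission to continue in wild type and stop in dnm1Δ. Run that comparison, and report it as your test of the requirement for Dnm1.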